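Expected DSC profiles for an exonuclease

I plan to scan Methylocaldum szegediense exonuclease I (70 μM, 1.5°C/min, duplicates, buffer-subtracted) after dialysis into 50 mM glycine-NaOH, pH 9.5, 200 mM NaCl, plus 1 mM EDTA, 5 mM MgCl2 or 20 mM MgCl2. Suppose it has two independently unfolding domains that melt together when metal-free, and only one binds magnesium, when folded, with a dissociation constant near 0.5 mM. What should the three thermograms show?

The EDTA sample should show one peak. At 5 mM MgCl2 it should split into a peak near the original temperature and a second at higher temperature, or a shoulder if the transitions are broad. At 20 mM, the first peak should stay about where it was while the second moves higher still.

Without metal, the two transitions overlap and their heats add. Magnesium binds only the folded form of one domain, so it stabilises that domain and leaves its independent neighbour alone. The extra stability is RT ln(1 + [Mg]/Kd), and the term in brackets is about 11 at 5 mM and 41 at 20 mM. The shift therefore keeps growing even after the site is nearly saturated. Assuming a domain unfolding enthalpy of 400 kJ/mol and melting near 60°C, rough shifts are 5 to 6°C and 8 to 9°C. Magnesium greatly exceeds the 70 μM protein, so partial occupancy should not produce additional peaks. The two areas should sum to roughly the EDTA area, with some increase from binding and the higher melting temperature.

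MgCl2 also adds about 15 or 60 mM of ionic strength, but the buffer already supplies over 200 mM. To split the peak, that extra screening would have to move one domain by several degrees, which is implausible for a rise of about 7% at 5 mM. It may nudge either peak slightly, but the splitting reflects magnesium binding.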